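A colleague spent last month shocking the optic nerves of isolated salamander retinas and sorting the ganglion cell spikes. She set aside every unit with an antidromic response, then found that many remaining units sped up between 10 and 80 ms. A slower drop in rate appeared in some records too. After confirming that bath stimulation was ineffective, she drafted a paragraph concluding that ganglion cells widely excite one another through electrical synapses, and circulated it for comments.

This conclusion could greatly overstate coupling while overlooking the better evidence for feedback, which is the slow drop. Early excitation can persist under a gap-junction blocker that eliminates later suppression, so it may partly come from altered intrinsic excitability. Discarding antidromic units does not remove that possibility, and neither does an ineffective bath shock. For now, the draft can say only that the speeding depends on nerve stimulation.

The revision should proceed as follows.

1. Keep units above 1 Hz, where suppression is measurable, and collect 100–200 trials in the dark at intervals of 1–1.5 seconds.

2. Calculate rates in bins bounded by 0, 10, 20, 40, 80, 160, 320 and 640 ms. Test them against the preceding 320 ms with a Bonferroni-corrected bootstrap over trials. Verify antidromic spikes, near 5 ms, in the voltage traces.

3. Most importantly, repeat this on the same units in 100 µM meclofenamic acid, scoring excitation and suppression independently. Loss of suppression is the internal check on the blocker. Any excitation left over should not be credited to coupling.

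4. Apply 100 µM picrotoxin with 1 µM strychnine separately. If blocking inhibition also removes suppression, a path through coupled inhibitory amacrine cells is supported.

5. Substitute potassium for sodium to reach 13 mM potassium. Look for a larger excited fraction with an unchanged antidromic fraction. This is merely suggestive, since network activity and unit selection also shift.

6. If flicker is included, fit a sigmoid relating spike probability to the filtered stimulus at every delay, fixing neither bound. Nonspecific firing lifts the floor, whereas reduced gain lowers the ceiling.

Even then, she should call an intrinsic mechanism plausible at most. Support for it is sparse, particularly in units lacking antidromic spikes, and these tests leave incomplete blockade, excitatory transmission and efferents unresolved. Her conclusions will apply to massed shocks, leaving coupling's role in natural correlations untouched.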